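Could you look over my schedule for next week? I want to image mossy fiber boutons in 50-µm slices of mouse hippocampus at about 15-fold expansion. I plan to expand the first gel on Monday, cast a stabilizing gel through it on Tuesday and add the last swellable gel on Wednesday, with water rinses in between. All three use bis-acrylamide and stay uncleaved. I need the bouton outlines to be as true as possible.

Add a quench on both Tuesday and Wednesday. It improves expansion fidelity in mouse brain, going by bench experience rather than a measured comparison. Rinses alone leave bound vinyl groups that can react during the next casting.

Rock each gel gently in 0.2% ammonium persulfate and 0.2% TEMED in ultrapure water, with no monomer, for 2.5 hours at 37 °C. Follow with a 30-minute water wash at 37 °C and another at room temperature. Book 3.5 hours for this ahead of each day's monomer soak.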